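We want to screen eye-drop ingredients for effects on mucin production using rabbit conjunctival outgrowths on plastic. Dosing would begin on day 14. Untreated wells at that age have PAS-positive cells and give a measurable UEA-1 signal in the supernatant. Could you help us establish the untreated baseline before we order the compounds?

Both signals come from mucin that goblet cells make, pack into granules and release later. Neither reveals when it was made. Human outgrowths can keep both after losing detectable MUC5AC mRNA. That evidence is limited and may not carry over to rabbits, so run this pilot.

1. Bank RNA and lysate from each animal's fresh, dispase-isolated epithelium. Collect explant-free outgrowths after one and two weeks.
2. Quantify MUC5AC transcript with rabbit primers and several reference genes verified as stable. With near-perfect efficiency, the fraction retained is 2^−(ΔCq cultured − ΔCq fresh), where ΔCq is target minus mean reference Cq.
3. Blot reduced lysates from a 3–8% Tris-acetate gel with an antibody that recognizes rabbit MUC5AC. Quantify the high-molecular-weight smear, because small bands can linger.
4. Assay lysates and equally timed supernatants with UEA-1, dividing by cell protein. This lectin also binds other glycoproteins.

Start screening only if transcript and smear remain readily measurable and no readout falls during week two beyond sister-well variation. Use the fresh samples to expose earlier losses. Stained wells without transcript fail, provided the reference genes and fresh-cell target amplify.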